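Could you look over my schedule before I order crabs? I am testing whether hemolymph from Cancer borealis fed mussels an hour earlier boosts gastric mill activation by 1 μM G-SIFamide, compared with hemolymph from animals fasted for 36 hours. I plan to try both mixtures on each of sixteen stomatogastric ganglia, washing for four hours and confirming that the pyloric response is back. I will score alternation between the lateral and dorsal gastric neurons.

Randomize eight ganglia to each hemolymph type, and give each its peptide mixture only once. That first exposure suppresses gastric mill activation for hours, and a four-hour wash will not rescue it. Your recovery check would pass anyway, because the pyloric response is spared. Reversing the order in half would only dilute the feeding difference.

Change the scoring too, since dorsal gastric timing wanders. Look for inferior cardiac bursts lasting at least one second, with pyloric interruptions and coordinated gastric activity. Compare the rhythmic fraction between groups, counting each ganglion once.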